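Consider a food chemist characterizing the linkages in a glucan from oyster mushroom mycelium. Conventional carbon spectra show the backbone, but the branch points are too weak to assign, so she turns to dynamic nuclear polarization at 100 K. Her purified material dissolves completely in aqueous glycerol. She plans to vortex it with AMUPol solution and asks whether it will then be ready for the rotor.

Vortexing is sufficient here. Mixing can fail with intact mycelium, whose dense walls probably keep the radical away from their polymers. Such material calls for 10–15 minutes of grinding in the radical solution. This glucan dissolves, however, so its chains already share a liquid with the radical, and there is no wall to penetrate.

She should dissolve it in d8-glycerol/D2O/H2O (60:30:10 by volume) containing 10 mM AMUPol, load the rotor, and cool it. After the routine comparison of anomeric peak intensities with microwaves on and off, she can record her linkage spectra.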